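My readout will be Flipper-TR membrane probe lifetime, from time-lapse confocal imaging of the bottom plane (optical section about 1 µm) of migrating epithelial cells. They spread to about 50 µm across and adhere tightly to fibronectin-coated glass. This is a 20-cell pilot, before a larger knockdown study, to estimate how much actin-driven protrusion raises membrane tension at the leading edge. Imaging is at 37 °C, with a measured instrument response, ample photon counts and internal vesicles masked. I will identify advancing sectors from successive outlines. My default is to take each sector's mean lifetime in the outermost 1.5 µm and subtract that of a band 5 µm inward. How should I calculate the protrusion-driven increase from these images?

Flipper's lifetime reports how tightly lipids pack around the probe, averaged over all the membrane in the focal volume. Tension changes that packing, but so does composition. Your photon counts, instrument response and vesicle masking should make the lifetimes reliable, so what I'm wondering is whether the two bands would read the same without protrusion.

Think about the geometry first. A lamellipodium is roughly 0.2 µm thick, so your section collects both its upper and lower membranes. Five microns inward, the upper one may be rising out of focus, leaving mostly the adherent surface. If those surfaces differ in packing, the subtraction gives a signal from shape alone.

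Would a thinner section cure that? Not entirely, because tight adhesion and cortical attachment can maintain differences in lipid order or tension between the rim and interior of a spread cell. A motionless edge could therefore show a gradient too, and nothing in your default separates that from protrusion.

Your outlines offer a way to measure this baseline, since they also show when sectors pause. Comparing a sector with itself should remove much of the standing offset, provided its thickness stays similar. Retracting sectors would make a poor reference because they have their own mechanics. And if tension spreads quickly, the inner band could rise with the edge, so a zero difference wouldn't exclude an increase.

So I'd calculate edge minus inner lifetime during advance, then subtract the same quantity for that sector while stationary, using stationary sectors of the same cell where it never pauses. Average within each cell and take the confidence interval across the 20 cells. Show the two bands separately as well, to reveal any shared rise. Report the result in nanoseconds as the local lifetime change associated with protrusion, since these images alone can't convert it into tension.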